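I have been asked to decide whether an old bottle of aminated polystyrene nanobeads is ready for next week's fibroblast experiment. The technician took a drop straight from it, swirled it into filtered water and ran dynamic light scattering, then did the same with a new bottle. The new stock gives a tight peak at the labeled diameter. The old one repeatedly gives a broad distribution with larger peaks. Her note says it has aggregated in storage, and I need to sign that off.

A size distribution reflects a sample's handling as well as its source. Had these aminated beads been sonicated in medium with serum, I would want an unsonicated portion before believing the diagnosis, because that treatment can create clusters. But these were just swirled into water, and the new bottle looks fine after identical handling. The clusters therefore came from the old bottle. I will sign off her conclusion, set that stock aside and use the new one, with our normal size check once it is in the exposure medium.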